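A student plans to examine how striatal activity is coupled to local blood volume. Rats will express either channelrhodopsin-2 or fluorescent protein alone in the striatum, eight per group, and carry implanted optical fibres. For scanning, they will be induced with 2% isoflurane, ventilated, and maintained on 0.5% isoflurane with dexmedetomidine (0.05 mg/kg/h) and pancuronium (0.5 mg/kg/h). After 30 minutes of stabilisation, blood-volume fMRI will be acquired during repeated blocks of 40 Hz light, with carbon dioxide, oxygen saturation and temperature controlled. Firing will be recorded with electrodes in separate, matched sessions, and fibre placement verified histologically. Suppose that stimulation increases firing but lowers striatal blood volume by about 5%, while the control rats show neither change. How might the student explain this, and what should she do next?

Blood-volume fMRI reports the widening and narrowing of vessels. It follows neural activity only through the vasoactive signals that active cells release, and these can act in either direction. Most striatal neurons are GABAergic medium spiny neurons, which also release opioid peptides, and they lie among interneurons containing nitric oxide synthase, neuropeptide Y or acetylcholine and a dense dopaminergic input. More firing in this tissue need not produce dilation.

The best explanation is that stimulation recruits signalling that causes net local vasoconstriction, or withdraws a dilating influence. The increased firing argues against simple silencing of the region. The unresponsive control rats exclude heating and other effects of light alone, while the physiological controls make a ventilation artefact unlikely.

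Could sedation have set the direction? Isoflurane dilates cerebral vessels and dexmedetomidine constricts them, so both can affect the size and timing of a response. To explain this result, however, they would have to turn a dilation into a stimulus-locked constriction. This light, steady combination is widely used because it preserves ordinary positive responses to activation, for example in sensory cortex, so a general reversal of coupling is unlikely. She can report the decrease as a real response in lightly sedated rats and pursue its mechanism, without assuming that its size would be the same awake.

Her next step should be to repeat the stimulation before and after local infusion of vehicle or antagonists of candidate pathways, starting with opioid, neuropeptide Y Y1 and dopamine receptors. She should measure baseline blood volume and evoked firing under each drug. An antagonist that removes or reverses the decrease while leaving firing intact would implicate that pathway in the link between neurons and vessels. Restricting channelrhodopsin to D1 neurons, D2 neurons or particular interneurons would then help identify which cells drive it.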